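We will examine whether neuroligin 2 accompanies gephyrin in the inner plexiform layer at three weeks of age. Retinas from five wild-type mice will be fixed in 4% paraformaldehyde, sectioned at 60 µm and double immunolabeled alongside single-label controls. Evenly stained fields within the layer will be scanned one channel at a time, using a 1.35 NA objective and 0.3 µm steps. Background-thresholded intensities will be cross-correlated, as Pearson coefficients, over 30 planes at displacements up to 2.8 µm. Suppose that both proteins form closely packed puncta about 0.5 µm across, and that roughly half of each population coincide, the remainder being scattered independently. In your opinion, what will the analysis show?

With two closely packed labels, many puncta will overlap by accident, so it is worth asking whether crowding alone could create a peak. The Pearson calculation subtracts each channel's mean, which makes the expected contribution of independent puncta zero, however numerous they are. Accidental overlap is also equally likely at every displacement, so it cannot favour perfect alignment. Shared large-scale structure could raise the baseline, but evenly stained fields within the layer keep that small. Sequential scanning and single-label controls cover bleed-through, and the optics and step size are adequate for puncta of this size.

The coincident puncta behave differently. They contribute covariance when the channels are aligned and lose it once the shift exceeds their blurred diameter. If half of each population coincides and brightness is similar throughout, the ideal coefficient is about 0.5. Noise, thresholding and unequal brightness will probably lower it somewhat. The 2.8 µm range spans more than five punctum diameters, which is ample to reveal the baseline.

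The analysis should therefore show a clear peak at zero displacement, roughly 0.3 to 0.5 in height, falling to near zero within about 0.5 to 1 µm laterally and more gradually along the optical axis. That peak will reflect real, partial colocalization of neuroligin 2 and gephyrin.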